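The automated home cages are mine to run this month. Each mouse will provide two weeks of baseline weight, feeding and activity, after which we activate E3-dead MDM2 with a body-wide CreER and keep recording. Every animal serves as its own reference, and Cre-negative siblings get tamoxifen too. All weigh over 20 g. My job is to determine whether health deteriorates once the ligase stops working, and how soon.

Neither baselines nor siblings protect me from harm that needs mutation and procedure together. With p53 building up, an intraperitoneal bolus of oily tamoxifen can wreck the gut, and my sensors would log that as genetic decline. I'll inject under the back skin, with protocol approval, using 3, 2, 2 and 2 mg on consecutive days. That can switch cells equally well while sparing the intestine. Few animals support this, so a small trial run comes first, with intestinal sections and allele-specific PCR to show that healthy mice really switched.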